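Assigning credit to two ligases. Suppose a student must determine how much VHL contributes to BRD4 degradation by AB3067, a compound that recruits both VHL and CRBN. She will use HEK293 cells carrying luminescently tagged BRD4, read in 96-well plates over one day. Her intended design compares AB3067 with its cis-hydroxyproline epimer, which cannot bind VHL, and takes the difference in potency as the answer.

This design hides VHL's role. In HEK293 cells the epimer is the more potent degrader, although eliminating VHL reduces AB3067's potency by tens of times and its maximal rate by half. An epimer is a fair comparator only when it matches its parent in VHL knockouts, and this one retains its advantage there.

Instead, titrate AB3067 itself in matched wild-type and VHL-knockout cells, in threefold steps between 5 pM and 3 µM, for 24 hours. Report the fold changes in half-maximal concentration and degradation rate as VHL's contribution.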